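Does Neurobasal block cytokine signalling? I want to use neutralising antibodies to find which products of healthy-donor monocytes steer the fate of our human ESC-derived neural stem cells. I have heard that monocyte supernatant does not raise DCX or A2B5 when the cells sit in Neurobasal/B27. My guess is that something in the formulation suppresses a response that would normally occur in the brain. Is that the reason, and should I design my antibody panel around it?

Plan around the effect, but do not assume your explanation. In one human ESC-derived line, and possibly others, serum-free monocyte supernatant increases both markers in KnockOut DMEM/F-12/B27 and neither in Neurobasal/B27. The base is responsible. Nobody has settled whether Neurobasal suppresses the response or KnockOut DMEM/F-12 makes it possible, or which is closer to the brain. The cells do still react in Neurobasal, because KI67 drops in either base.

An antibody can only block a rise that is there, so establish that rise first.

Start with cells below passage 10. By passages 20–30, that line keeps its DCX and KI67 responses but has no A2B5 response, which would remove the glial half of your screen. Passaging is the probable cause, though frozen batches might differ.

Make supernatant over 48 hours from 2 × 10^5 CD14+ monocytes per 200 µl of serum-free KnockOut DMEM/F-12 containing 2% StemPro Neural Supplement, 2 mM GlutaMAX and 1% antibiotic/antimycotic, with no added EGF or FGF2. Skip the usual RPMI with 10% serum, which yields no monocyte-specific response. Incubate a cell-free portion identically.

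On one pilot plate, put your stem cells in each base with 2% B27, 2 mM GlutaMAX and 1% antibiotic/antimycotic. Give them 5%, 12.5% or 25% supernatant, matched cell-free medium, or a known differentiation inducer. Change 80% of the medium on day 4. On day 8, record total and marker-positive counts, since a fraction can climb just because other cells are lost. Flat markers in both bases count as a negative for these conditions only with viable monocytes and a working inducer.

Once you have a rise, add the antibodies and their isotype controls at a responsive supernatant dose, and report any dependence on the base. Unless your pilot points elsewhere, run the panel in KnockOut DMEM/F-12/B27 below passage 10.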